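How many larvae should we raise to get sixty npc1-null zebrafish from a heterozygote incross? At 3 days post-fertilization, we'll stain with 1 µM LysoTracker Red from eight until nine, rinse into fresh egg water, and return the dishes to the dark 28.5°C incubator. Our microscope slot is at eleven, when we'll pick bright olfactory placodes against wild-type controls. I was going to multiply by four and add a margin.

That arithmetic assumes that bright means mutant, which can fail when a stain enters every animal and the distinction lies in who keeps it. Just after staining, npc1 siblings nearly match the mutants, so sixty picks could include many normal fish.

That error needs an early inspection, though. Between nine and eleven, your larvae get the two dye-free hours in which siblings fade while mutant placodes stay bright. The ordinary Mendelian calculation therefore applies. On average, 240 larvae contain sixty homozygotes, so raise about 300 to allow for chance and losses, and collect the bright ones at eleven as planned.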